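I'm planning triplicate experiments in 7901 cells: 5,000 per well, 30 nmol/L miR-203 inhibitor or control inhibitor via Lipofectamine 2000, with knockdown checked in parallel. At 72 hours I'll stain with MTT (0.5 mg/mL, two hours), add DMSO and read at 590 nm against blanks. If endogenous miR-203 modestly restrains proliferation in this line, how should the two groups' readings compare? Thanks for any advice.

Let's begin with what makes the purple colour. Living cells reduce MTT to formazan, so we measure cell number multiplied by reducing activity per cell. Inhibiting a growth restraint should leave more cells after 72 hours. If miR-203 did nothing, we would expect matching readings.

Could something else create a difference? Lipofectamine can depress growth, but both groups receive it with the same oligonucleotide dose, so that should largely cancel. The inhibitor could alter metabolism per cell, but we have no particular reason to expect a change large enough to cancel or mimic the growth effect. A parallel cell count would settle that.

Could crowding hide the difference? Assuming a 96-well plate and roughly daily doubling, we reach about 40,000 cells, probably fewer after transfection. That may approach confluence and compress the gap, but erasing it would require both groups to plateau well before the reading. This is unlikely at our seeding density, and a look at the wells will tell us.

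We should therefore expect modestly higher blank-corrected absorbance at 590 nm with the miR-203 inhibitor than with the control inhibitor. With inhibition confirmed, that would support endogenous miR-203 restraining growth in these cells.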